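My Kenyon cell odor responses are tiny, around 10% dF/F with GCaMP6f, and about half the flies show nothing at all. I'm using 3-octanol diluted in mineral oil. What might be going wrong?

Weak odor delivery is my first suspect, though 10% can be normal if you average over the whole cell body layer. Only about 5 to 10% of Kenyon cells respond to a given odor, so first reanalyze with single-cell ROIs. For the completely flat flies, I'd check these in order.

1. The odor may not be arriving. Make a fresh 1:100 dilution, try 1:10 as a test, and account for further dilution in the carrier air. Check for leaks, aim the outlet at the antennae from about a centimeter away, and confirm the pulse with a photoionization detector if you can borrow one.

2. The antennae may be wet or glued, which would explain failures in particular flies. Keep them dry and free, and inspect them after each recording.

3. The prep may be unhealthy. Dissect quickly, spare the antennal nerves, perfuse oxygenated saline, and use brief cold anesthesia instead of CO2.

4. Responses may be adapting or bleaching. Use 1 to 2 s pulses at least 30 s apart, with modest laser power.

The quickest test is to image the calyx with octanol, a second odor such as isoamyl acetate, and oil alone. If only octanol fails, replace it. If both odors fail, image projection neurons with GH146. Strong responses there point to your Kenyon cell driver or imaging, while flat ones implicate delivery or the prep.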